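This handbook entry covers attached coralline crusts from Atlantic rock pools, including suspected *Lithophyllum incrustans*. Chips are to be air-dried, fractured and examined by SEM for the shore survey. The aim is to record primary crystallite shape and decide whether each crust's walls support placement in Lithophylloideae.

1. Withhold "plates absent" when walls are merely unclear. In free-living Mediterranean *L. racemus* and *L. pseudoracemus*, regular hypothallial rhomboids coexist with irregular crystallites in the perithallus and often the epithallus.
2. Test a few identified crusts, because that pattern varies between labs and isn't established for attached forms. Blind-score all three tissues from one fracture at one magnification.
3. Score epithallial and meristem walls by default, accepting clear rhomboids, since classification uses those walls.
4. Where they are indistinct, try the hypothallus before completing the record.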